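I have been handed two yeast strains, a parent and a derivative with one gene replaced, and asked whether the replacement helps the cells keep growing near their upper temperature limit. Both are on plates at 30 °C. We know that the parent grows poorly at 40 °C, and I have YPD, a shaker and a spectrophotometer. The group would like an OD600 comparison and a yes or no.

My first thought is one hot growth curve, but what would I be measuring? Both strains would start with enzymes and lipids made at 30 °C, which might carry them along equally. That explanation is unproven, but a real benefit can stay invisible for a day or two. Leaving the flasks longer won't help, since saturated cells hardly divide. I need repeated regrowth, so I'll book the shaker for a week.

I'll preculture five colonies per strain at 30 °C and start each at OD600 0.1 in 20 mL of YPD, at 200 rpm and within 0.5 °C of 40 °C. Every 24 hours I'll read each lineage and restart it at 0.1 in fresh medium, transferring 0.1 × 20 mL / measured OD600.

I must not quit over an early tie. I'll plot seven passages, adding more if either strain is still drifting. Successive days aren't independent, so I'm deciding now to average each lineage's last three stable readings and compare the strains with a two-sided Welch's t-test.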